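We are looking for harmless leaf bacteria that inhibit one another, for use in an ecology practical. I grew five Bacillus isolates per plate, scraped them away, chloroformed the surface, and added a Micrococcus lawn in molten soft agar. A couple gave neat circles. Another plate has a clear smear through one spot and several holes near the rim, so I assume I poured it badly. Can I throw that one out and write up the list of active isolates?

Keep that plate, because it may hold a real producer. Inhibitors that diffuse well make circles, but a peptide stranded on the surface may get pushed along by the soft agar, clearing a smear and scattered holes far away. This explanation rests on sparse observations in Bacteroides, so test it with your own organisms.

Photograph the plate and describe the cleared spot, the smear, and the rim holes separately. Their locations cannot settle which isolate is responsible, so give each of the five its own plates. Trace around the growth before scraping. Pour one replicate from the left and another from the right, without swirling, and treat uninoculated plates identically.

List an isolate as active if inhibition keeps appearing on its plates while the blank lawns stay intact. Expect a different pattern each time. Smears that switch sides with the pour suggest displacement, whereas similar holes in the blanks support your suspicion of poor overlays.

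Report such activity as present or absent. A long smear proves neither high potency nor that the inhibitor is a peptide.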